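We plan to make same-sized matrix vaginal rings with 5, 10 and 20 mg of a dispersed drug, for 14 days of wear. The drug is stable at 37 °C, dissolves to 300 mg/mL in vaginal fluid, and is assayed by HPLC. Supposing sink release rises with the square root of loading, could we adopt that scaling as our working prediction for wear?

Best answer: You are moving from a large bath to a small pool, where released material can collect and suppress further release. With progesterone rings, vaginal fluid apparently saturates, so extra loading eventually adds almost nothing in the body while still raising sink release.

That requires enough drug to approach the solubility limit. Your largest ring, emptied entirely into 0.5 mL with no absorption at all, would give 40 mg/mL, less than a seventh of the limit.

So yes, matrix scaling is a reasonable prediction. Expect the 20 mg ring to release about twice as much as the 5 mg ring, until depletion approaches, and proceed with your ordinary wear study.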